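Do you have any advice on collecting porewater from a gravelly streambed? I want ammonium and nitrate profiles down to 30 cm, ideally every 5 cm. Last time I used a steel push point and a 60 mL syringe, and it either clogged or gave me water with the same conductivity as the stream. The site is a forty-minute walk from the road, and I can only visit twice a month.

I'd install permanent multilevel samplers and draw small volumes very slowly. Your stream-like samples probably came from water leaking down beside the push point under strong suction. Also, at 30% porosity, 60 mL drains a sphere about 7 cm across, which is wider than your spacing.

Bundle six lengths of roughly 1 to 1.5 mm bore tubing along a thin rod, ending at 5 cm intervals, and cover each intake with a small sock of 100 to 200 µm nylon mesh. Drive in a steel pipe with a sacrificial tip, insert the bundle and withdraw the pipe so the gravel collapses around it. Install three if you can, cap and label the tubes, and let them settle until your next visit.

Approach from downstream, discard a little more than one tubing volume, and collect 5 to 10 mL at about 1 to 2 mL per minute, working from shallow to deep. A 10 mL syringe with a stopcock gives good control. If a port clogs, push back a few milliliters and return to it last. Filter to 0.2 or 0.45 µm on site, carry the samples out on ice, and freeze them that day, along with a stream sample and a field blank.

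Matching conductivity doesn't always mean leakage, since downwelling water in open gravel can resemble the stream even at 30 cm. To check, release a little salt solution around the rod after sampling and keep drawing from a deep port. An almost immediate rise suggests a short circuit.

If fines keep blocking the ports, use diffusion samplers (peepers) in a perforated protective housing. Two to four weeks of equilibration suits your schedule, although they are harder to install in gravel and should be filled with deoxygenated water. Where cobbles stop the pipe, try separate narrow points at each depth.

Measure the exposed rod on every visit, because one spate can shift the bed by a whole sampling interval.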